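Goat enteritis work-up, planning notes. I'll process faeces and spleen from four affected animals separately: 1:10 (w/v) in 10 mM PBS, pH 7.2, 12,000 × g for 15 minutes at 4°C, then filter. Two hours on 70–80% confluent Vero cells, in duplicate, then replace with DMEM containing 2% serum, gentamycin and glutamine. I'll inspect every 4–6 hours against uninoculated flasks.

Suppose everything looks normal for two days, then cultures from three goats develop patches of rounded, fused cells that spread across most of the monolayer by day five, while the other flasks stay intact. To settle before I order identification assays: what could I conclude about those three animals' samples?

The uninoculated flasks share the cells, medium and incubation with the test flasks, so they account for ageing in low serum and for anything carried in the cells or serum. They never receive faecal or spleen extract, however, so toxicity from bile salts, proteases or bacterial toxins does not cancel in the comparison, and filtration would not remove it. To explain this result, such material would have to survive the medium change, do nothing visible for two days, and then cause expanding patches of fusion. Toxicity usually appears within about a day as diffuse rounding or detachment, making it a poor fit. The fourth goat's intact cultures, which received comparable extracts, also argue against a general effect of the material or processing.

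A second difference is that only the inoculated flasks are exposed to sample preparation, where one positive specimen could contaminate others. This would require transfer into two other animals' samples despite separate processing, while sparing the fourth. Nothing described suggests that, and testing the original specimens during identification will check it.

The reasonable conclusion is therefore that samples from those three goats contain a filterable, replicating, cytopathic agent, almost certainly a syncytium-forming virus. These are presumptive virus isolations, and they justify ordering identification assays. In goats with enteritis, peste des petits ruminants virus is the leading candidate, so its RT-PCR should come first, on both cultures and retained specimens. Morphology alone does not identify the virus, show that all three carry the same one, or prove that it caused the enteritis, although a positive spleen would support systemic infection. The fourth goat is not cleared, because isolation can miss infections. Since peste des petits ruminants is notifiable, the suspicion should be reported to the veterinary authority and further work done under the containment it requires.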